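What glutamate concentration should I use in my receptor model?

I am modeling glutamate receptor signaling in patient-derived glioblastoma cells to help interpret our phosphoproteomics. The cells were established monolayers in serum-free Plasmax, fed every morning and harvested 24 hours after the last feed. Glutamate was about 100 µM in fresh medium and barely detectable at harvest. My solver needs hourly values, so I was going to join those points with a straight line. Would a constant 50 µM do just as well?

Both inputs probably overstate exposure greatly. Use a short pulse instead. These cultures can remove the available glutamate within about 3 hours, so start with 100 µM at feeding, roughly 30 to 60 µM at 1 hour (an interpolation), and your assay's floor from hour 3 onward.

Your straight line gives 1,200 µM-hours of exposure, whereas a three-hour decline gives about 150. Your phosphoproteomics therefore probably describes cells that had seen little extracellular glutamate for about 21 hours. Nor can the harvest reading supply an uptake parameter, since it shows only that the supply was used up.

Experience differs among labs, so test the pulse before relying on it. At the same density and volume, assay medium at 0, 0.5, 1, 2, 3, 6 and 24 hours beside cell-free wells, and give your solver the measured curve. For uptake, fit the early linear fall, corrected for cell-free changes, using points well above detection. Multiply µM per hour by mL and divide by mg of protein to get nmol per hour per mg.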